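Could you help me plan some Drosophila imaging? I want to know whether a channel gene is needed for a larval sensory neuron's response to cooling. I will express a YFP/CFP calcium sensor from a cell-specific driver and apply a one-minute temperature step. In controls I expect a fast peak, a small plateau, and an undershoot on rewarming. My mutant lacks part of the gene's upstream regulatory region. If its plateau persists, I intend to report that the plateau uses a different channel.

Add a true null before making that claim, because a regulatory deletion may leave some function in your cell. In C. elegans AFD neurons, a late CO2 rise grows in a tax-2 promoter mutant yet disappears from recordings of the null. Residual function is the likely cause, although that null's dim sensor or other strain differences could be responsible. This does not establish the same effect in flies, but it is a reason to check your allele.

1. Obtain an allele that eliminates the gene's product. Put the same driver and sensor, at the same copy number, into it, the regulatory mutant and wild type.
2. Identify mutants by genotype, and keep faint larvae. If the driver depends on your gene, choosing bright animals could discard the nulls.
3. Compare resting brightness at fixed settings. Lengthen the exposure if necessary, without assuming that this recovers a small plateau. Give each mutant wild-type controls at matching settings.
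4. Record over several days with identical temperature steps. Start with 10–20 larvae per genotype.
5. Choose windows for the peak, plateau and undershoot from wild-type traces, and fix them before scoring mutants. For each, calculate (Rf − R0)/R0, where Rf is the mean YFP/CFP ratio in that window. Take R0 just before cooling for the peak and plateau, and just before rewarming for the undershoot. A single average could hide a change in one phase.
6. If a dim null lacks a phase, image all three genotypes in the same sessions. Include wild type dimmed to the null's signal, for example by attenuating the excitation, at the same exposure.
7. If dimmed wild type also loses that phase, first try a brighter sensor with a driver independent of the gene. Otherwise, treat the loss as biological and test its source by rescue in your neuron.

Report that the plateau can occur without this channel only if it persists in the null.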